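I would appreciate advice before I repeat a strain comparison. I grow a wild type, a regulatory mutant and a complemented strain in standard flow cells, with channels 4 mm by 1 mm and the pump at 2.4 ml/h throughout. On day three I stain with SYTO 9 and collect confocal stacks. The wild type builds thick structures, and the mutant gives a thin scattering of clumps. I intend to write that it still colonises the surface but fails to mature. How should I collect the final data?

Your pump never goes above 2.4 ml/h, which matters when a strain leaves only scattered clumps. Wall shear stress is roughly 6μQ/(wh²), using viscosity, flow rate, channel width and depth, and yours comes to about 1 mPa. Cells can settle and stay there without attaching, and SYTO 9 stains them even when dead. They could supply much of the mutant's signal. If half were loose, a tenfold defect would read as fivefold, however many replicates you ran.

The essential change is to flush before you stain.

1. Grow spare wild-type channels and increase their flow in stages. Choose a rate and time that clear drifting cells and let biomass level off without ripping established structures.
2. Record marked fields in the experimental channels by transmitted light, or by fluorescence if your strains carry a reporter.
3. Give every channel the identical flush, using complete medium at growth temperature. Write down the duration and ml/h, since pump settings depend on tubing.
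4. Revisit those fields. With a reporter, biomass after divided by biomass before gives the retained fraction.
5. Drop back to 2.4 ml/h and stain with SYTO 9 plus propidium iodide. Measure retained biomass and the membrane-damaged fraction, and look for filaments, which suggest blocked division.
6. Confirm that the wild type survived intact, the mutant grows in the same medium in liquid culture, and the complemented strain withstands the flush.

If viable clumps stay, you can claim reduced biofilm formation. If they leave, call them loosely associated cells. Your present images show only residual aggregates of untested attachment, so hold back the claim of colonisation.

Support for this approach is qualitative, and your paired images will show how much it matters here. Keep both sets, because flushing can also strip real but delicate biofilm.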